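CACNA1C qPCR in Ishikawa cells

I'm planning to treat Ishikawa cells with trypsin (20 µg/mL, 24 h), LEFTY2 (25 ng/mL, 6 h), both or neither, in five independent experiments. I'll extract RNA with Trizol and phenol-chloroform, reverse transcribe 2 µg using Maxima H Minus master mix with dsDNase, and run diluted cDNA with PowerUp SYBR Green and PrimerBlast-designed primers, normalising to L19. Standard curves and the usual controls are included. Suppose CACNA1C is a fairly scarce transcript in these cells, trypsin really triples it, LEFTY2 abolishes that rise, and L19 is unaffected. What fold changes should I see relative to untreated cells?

With a scarce transcript, a little contaminating DNA could matter, because SYBR Green would count its product too. A constant background would pull the fold change towards one. For example, DNA contributing as much signal as the untreated transcript would turn a threefold rise into a twofold one. Here, however, the extraction leaves most genomic DNA behind, and the dsDNase digests the remainder before reverse transcription. Your usual no-RT and no-template controls would reveal anything left, and even a signal five cycles later than the samples would amount to only about 3%. DNA is therefore very unlikely to shift your result.

Relative to untreated cells, you should see about 3-fold with trypsin and about 1-fold with trypsin plus LEFTY2. LEFTY2 alone should also give about 1-fold, provided it only blocks the induction and leaves basal expression alone. At close to 100% efficiency, the trypsin effect corresponds to CACNA1C crossing threshold about 1.6 cycles earlier with L19 unchanged, which five independent experiments should be able to resolve.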